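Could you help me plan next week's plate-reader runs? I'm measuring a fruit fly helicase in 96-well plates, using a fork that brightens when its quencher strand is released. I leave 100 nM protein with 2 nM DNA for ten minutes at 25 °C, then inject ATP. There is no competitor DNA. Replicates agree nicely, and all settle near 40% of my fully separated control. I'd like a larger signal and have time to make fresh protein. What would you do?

Your signal builds through repeated rounds of binding and unwinding by an enzyme that first spent ten minutes on DNA without nucleotide. That start can depress the plateau about twofold, and fresh protein would face the same conditions. The evidence comes from a single helicase, but one plate will test yours.

Keep half the wells as they are. In the rest, incubate protein with ATP and magnesium for the same ten minutes at 25 °C, then inject the fork. Match all final concentrations, trying 2 mM ATP and 10 mM magnesium. Include an ATPase-dead mutant in both arrangements, where no gain should appear.

Normalize to intact and separated DNA, fit F(t) = A[1 − exp(−kt)], and add another exponential if necessary. Compare rates and total amplitudes.

If injecting DNA works better, optimize incubation time and ATP, estimating prior consumption as basal kcat × enzyme concentration before injection × time. Report the order, substrate and multiple-turnover conditions, noting that rates now include binding. If nothing changes, look at reannealing, ATP depletion and inactive protein.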